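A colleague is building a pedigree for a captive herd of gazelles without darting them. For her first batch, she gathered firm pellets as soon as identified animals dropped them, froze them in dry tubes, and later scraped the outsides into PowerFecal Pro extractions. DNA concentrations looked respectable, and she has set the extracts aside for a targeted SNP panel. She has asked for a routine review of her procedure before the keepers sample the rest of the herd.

Have the keepers shake each fresh pellet in lysis buffer, then freeze and extract only the wash. Scraping aims at the right place, because gazelle cells lie on the surface, but after dry freezing it can leave most of a panel uncalled. Her concentrations offer little reassurance, as they also count bacterial and plant DNA.

Washing can give nearly as many calls as tissue, but the evidence is limited to koalas in humid conditions with one kit. She should therefore begin with a few gazelles, dividing each animal's pellets between her current procedure and washes of differing duration and force. If washing holds up, all keepers should adopt the best setting and work as follows.

1. Load 800 µL of CD1 into tubes that leave a pellet room to move.
2. Add a single pellet straight away, at most about two hours after it falls. Close the tube and shake so that all sides are rinsed and the pellet stays whole. Immersion alone does little.
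3. Lift out the pellet and save the buffer.
4. Chill the buffer, freeze it at −20°C at the first opportunity, and keep it frozen in transit. Process it within a month.
5. Start the kit directly with this liquid. Heat for one hour at 65°C, vortex at full speed for seven minutes, finish the extraction, and reduce the 100 µL eluate to 50 µL.

For each sample, including the first batch, she should calculate the proportion of panel loci without a call. Every rejected animal leaves a hole in the pedigree, so the poorest samples and the pass rate matter alongside the average. She should also compare genotypes between duplicate pellets, or with any archived tissue, because wrong calls can exclude a true parent.

If keepers cannot manage washes, fresh surface swabs are a fallback, though some will fail badly. Another is to store pellets in ethanol, take them out, centrifuge the liquid and extract the sediment. Soft, old or dried dung and unfrozen storage need separate validation.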